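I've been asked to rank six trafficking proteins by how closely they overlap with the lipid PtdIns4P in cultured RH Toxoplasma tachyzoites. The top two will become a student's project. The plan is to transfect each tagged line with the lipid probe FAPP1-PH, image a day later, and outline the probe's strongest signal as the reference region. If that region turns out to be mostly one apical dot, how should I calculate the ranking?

My ranking can only be as good as the reference region. In these parasites, abundant FAPP1-PH often produces an apical dot of its own, made of undersized vesicles loaded with the cargo of dense granules, a class of secretory organelle. Outlining the strongest signal could therefore give first place to a protein caught in something my probe built.

So I need a spare dish, fixed 24 hours after transfection and stained for the granule protein GRA3. I'll take about 50 parasite-containing vacuoles apiece from the bright, dim and untransfected classes and score clusters by GRA3, since that works even where there is no probe. The untransfected rate should be around one or two percent.

I have no established intensity limit to borrow. My limit will be wherever GRA3 stops looking as it does in probe-free parasites. The overlap images must be live, because fixing FAPP1-PH adds diffuse signal.

If all three classes sit at background, I'll use them all. If clusters track brightness, I'll draw the regions in dim cells, confirm their cargo is normal, and rank the six from those alone.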